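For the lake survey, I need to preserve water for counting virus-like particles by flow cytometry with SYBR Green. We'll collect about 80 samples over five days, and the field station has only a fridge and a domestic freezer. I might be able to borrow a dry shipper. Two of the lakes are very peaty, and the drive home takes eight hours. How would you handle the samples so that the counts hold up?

Borrow the dry shipper, because virus counts can fall quickly in the fridge or at −20 °C, even after fixation. Charge it fully and check that it holds for a week and fits all your vials.

Soon after collection, fix duplicate 1 mL samples in cryovials with 0.5% final EM-grade glutaraldehyde for 15 to 30 minutes in the fridge. Freeze them in the shipper and transfer to −80 °C at home. Without it, freeze everything identically, transport on dry ice if possible, and treat counts as likely underestimates.

Thaw once, dilute in TE and stain for ten minutes at 80 °C. Humic material can quench fluorescence and raise background, so run several dilutions of the peaty samples, and bring back fixed, 0.02 µm filtered water from each lake for blanks.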